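Squeeze the porous crystal ZIF-4 with nitrogen at a thousand atmospheres, and it can lose most of the heat signal that marks its change of shape. The gas is meant only to deliver pressure. Yet some powder becomes dense and inactive, and lingering nitrogen probably immobilises more.

Nerve cells offer a counterpart. With gluconate substituted for chloride, their transmitter vesicles can stall partway through acidification. Dilute the pH buffer and the stall disappears, probably because fewer protons are needed. By different routes, the medium in each case restricts the behaviour on display.

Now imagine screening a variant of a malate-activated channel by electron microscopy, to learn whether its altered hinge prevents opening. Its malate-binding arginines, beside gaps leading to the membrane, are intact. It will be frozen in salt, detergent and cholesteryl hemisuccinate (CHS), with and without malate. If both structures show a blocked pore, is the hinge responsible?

Again a failure to move would be judged within one unvarying medium, whose ingredients may themselves prevent movement. The channel stands in for the crystal, and CHS, concentrated in the detergent around it, for the gas. Its greasy body can settle in the gaps while its succinate end occupies malate's binding site, probably leaving lipids stuck in the pore. Although the evidence covers only one channel, even normal protein can look unresponsive this way, so the hinge could be falsely accused.

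Before blaming the hinge, or the lack of a membrane voltage, purify both normal and variant channels without CHS from the first extraction. Image each with and without malate. Sort the particles by what fills the pore and gaps, without assuming symmetry, and check any difference against electrical recordings.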